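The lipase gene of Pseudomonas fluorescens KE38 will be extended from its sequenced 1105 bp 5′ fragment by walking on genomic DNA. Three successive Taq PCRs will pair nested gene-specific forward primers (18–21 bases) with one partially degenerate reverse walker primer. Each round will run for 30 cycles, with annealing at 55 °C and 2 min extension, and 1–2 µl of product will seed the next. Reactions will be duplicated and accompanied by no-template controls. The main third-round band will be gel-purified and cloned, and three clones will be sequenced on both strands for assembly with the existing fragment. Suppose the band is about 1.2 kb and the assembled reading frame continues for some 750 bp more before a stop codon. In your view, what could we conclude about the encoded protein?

I start with what the band reports, which is only that about 1.2 kb of DNA amplified. A degenerate walker can bind at many sites, and even prime both ends of a product, so unrelated DNA could look identical on the gel. What would I see in that case? The clones would lack the known lipase sequence beyond the innermost primer and would fail to assemble. Here the evidence is assembled sequence, obtained after three nested selections, that continues the frame for 750 bp. Provided the overlap extends past the primer itself, an unrelated product is very unlikely.

Could Taq have created or hidden the stop? Ninety cycles may well leave a substitution or two in each clone, but a consensus of three on both strands removes most of these. A misleading stop would require an early, shared error of a particular kind, which is unlikely. Directly sequencing a proofreading PCR product from genomic DNA would settle individual residues.

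Adding 1105 and 750 gives about 1855 bp, or roughly 617 amino acids, assuming the known fragment begins at the start codon. That implies around 65 kDa, a plausible size for the larger Pseudomonas family I.3 lipases.

I would conclude that the walk has most likely recovered the gene's true 3′ end and that it encodes a predicted lipase of about that size. I would look for the GXSXG catalytic motif and C-terminal glycine-rich calcium-binding repeats to support the family assignment. Activity and secretion would still need to be shown experimentally.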